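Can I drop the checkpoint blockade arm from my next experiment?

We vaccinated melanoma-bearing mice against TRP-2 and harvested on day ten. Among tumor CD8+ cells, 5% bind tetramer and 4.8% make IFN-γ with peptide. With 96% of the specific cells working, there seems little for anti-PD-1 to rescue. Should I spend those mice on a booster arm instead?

Keep the arm for now. Freshly primed self-reactive cells in tumors can escape tetramer staining while still making a little IFN-γ with abundant peptide, so your 96% isn't a functional fraction. Neither assay establishes the total.

Evidence for this is limited, so run both assays on matched blood and spleen too. Titrate peptide tenfold, dividing each response by that sample's top-dose plateau, and compare IFN-γ brightness and CD107a among responders. If tumor cells need more peptide, stain dimmer, or degranulate less, there is impairment worth trying to rescue.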